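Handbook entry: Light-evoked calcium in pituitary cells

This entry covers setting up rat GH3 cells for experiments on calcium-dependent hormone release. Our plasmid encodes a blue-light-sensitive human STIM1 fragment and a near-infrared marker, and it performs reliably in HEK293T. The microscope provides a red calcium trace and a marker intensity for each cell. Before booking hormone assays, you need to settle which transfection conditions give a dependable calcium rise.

1. Transfect the actuator alone and, in parallel, with human Orai1 on the same transcript. An actuator relying on native Orai can respond less at higher expression, whatever it does in HEK293T. Do not substitute fly Orai, because the partners must match.
2. Outline cells from barely marked to brightest, including silent ones. Choosing only bright cells could exclude your best responders.
3. Record F0 before any blue or ultraviolet exposure, since either can activate the tool.
4. Calculate (F − F0)/F0 at about 100 seconds and plot it against marker intensity for each construct. Test the correlation two-sided, because it may run downward.
5. Plot the resting signal against intensity too, because a raised baseline shrinks normalized responses.
6. If responses decline, adopt the Orai1 construct or use less DNA. Added channel should make responses largely independent of expression, so confirm that bright cells recover. If native Orai is your subject, only reduce the dose.

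The decline is known from just one β-cell line, so let these plots decide whether GH3 cells share it.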